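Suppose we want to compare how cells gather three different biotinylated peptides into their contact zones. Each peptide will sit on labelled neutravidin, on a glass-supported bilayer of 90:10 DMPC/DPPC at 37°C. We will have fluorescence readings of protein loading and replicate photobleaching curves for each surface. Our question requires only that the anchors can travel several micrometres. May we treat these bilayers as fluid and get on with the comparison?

Think back to when a recovery curve gives false comfort. At 70% DMPC, bound neutravidin recovers completely, yet moves more slowly than it does on a fully fluid membrane. Limited imaging of that composition on a wafer also shows small, unidentified features appearing after the protein binds. There, you would need to compare diffusion with a protein-coated fluid reference, and a claim of uniformity would need atomic force microscopy before and after coupling.

Now look at our recipe. We have 90% DMPC, comfortably within the range of 80–100% where neutravidin's diffusion coefficient and mobile fraction match the fluid reference at this temperature. Whatever causes the slowing at 70%, we are working where mobility has levelled off.

Look also at our question. We need transport over micrometres, and we are claiming nothing about nanoscale texture, so fine imaging would not change our choice.

The answer is therefore yes. Check loading and recovery as you normally would, treat the bilayers as fluid, and compare the peptides.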